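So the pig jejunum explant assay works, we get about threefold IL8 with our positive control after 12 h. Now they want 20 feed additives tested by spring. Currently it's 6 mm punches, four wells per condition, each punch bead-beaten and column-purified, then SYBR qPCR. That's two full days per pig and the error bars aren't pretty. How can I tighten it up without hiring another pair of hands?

I'd screen by porcine IL-8 ELISA on the supernatants and save qPCR for the hits, which removes most of the extraction work. First run both readouts on two pigs, since IL-8 released by cutting could narrow your threefold window.

Much of the scatter probably comes from the punches. Use one defined stretch of jejunum, avoid Peyer's patches, strip the muscle and randomise punches across conditions. Rest them for an hour, then change the medium before dosing. Try three wells per condition, each with two punches in about 1 ml, and normalise to wet weight. Bank the tissue in RNAlater.

Test ten additives per pig at one dose, with vehicle and positive controls on every plate. Eight pigs then gives you four animals per additive, enough to shortlist large effects. Analyse log values with pig as a block, and confirm the best three or four with a dose response in new animals. If you're looking for suppression, combine each additive with your stimulus and check hits by histology, because dying tissue can look anti-inflammatory. Also spike IL-8 standard into medium containing each additive, as clays and tannins can bind it.

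If the ELISA window is too small, keep qPCR but pool your four punches into two lysates, freeze them, and extract in batches on 96-well plates. If qPCR stays noisy, check the medium for shed villi, which may carry off some of the response. If there are many, pellet them and measure their IL8 mRNA separately in one run to see whether they're worth collecting.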